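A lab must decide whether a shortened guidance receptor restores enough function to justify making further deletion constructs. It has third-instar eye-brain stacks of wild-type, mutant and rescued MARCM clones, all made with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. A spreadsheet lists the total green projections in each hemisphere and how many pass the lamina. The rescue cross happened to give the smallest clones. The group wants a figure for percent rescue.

Percent rescue inherits any bias in the underlying fractions, so derive those first. Suppose a hemisphere contains n clonal axons, of which d pass the lamina. It also contains Bolwig's nerve, the larval optic nerve, which runs deep and is GFP-positive despite Tub-Gal80. Counting everything green gives (d + 1)/(n + 1).

This exceeds the true fraction, p = d/n, by (1 − p)/(n + 1). Smaller clones suffer more inflation, so the construct could look ineffective merely because its clones are small.

Return to the stacks and exclude the bundle that crosses the disc without cell bodies there and ends in the larval optic neuropil. Avoid subtracting one blindly, since dissection can remove it. Recount only axons traceable to green disc cells, setting aside Senseless-positive R8 cells, which normally project deep. That may require newly stained samples. Then calculate:

Percent rescue = 100 × (p_mutant − p_rescued)/(p_mutant − p_wildtype).

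Evidence for the nerve's labeling is limited, so confirm the extra term in unshocked larvae of each full genotype before choosing constructs.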